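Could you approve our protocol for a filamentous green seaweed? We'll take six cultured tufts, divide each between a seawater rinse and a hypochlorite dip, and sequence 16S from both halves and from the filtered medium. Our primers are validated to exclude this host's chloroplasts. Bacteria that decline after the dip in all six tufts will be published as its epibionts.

Chloroplast reads usually cause the most anxiety with seaweeds, but your primers deal with them.

I'm less comfortable with defining a group by its sensitivity to cleaning. Something sheltered can still lose signal if the cleaner penetrates, or if most of its kind are outside at the time. Either bias would repeat in every sample, so agreement among six tufts offers no protection. You could publish an inhabitant of the filaments as an epibiont.

For your seaweed this is only a suspicion. In a dinoflagellate, however, a bacterium that lives inside the cells can go from about a third of reads to under 5% with bleaching. Whether that reflects damaged internal DNA or a large extracellular population is unsettled.

Keep the sampling and change the claim. Establish association by comparing rinsed tufts with the medium, report the percentages before and after the dip, and describe the depleted associates as closely associated with their location unresolved. For any that you want to call epibionts, first hybridize a specific fluorescent probe, with an antisense control, and check side views of confocal stacks for signal within the filaments.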